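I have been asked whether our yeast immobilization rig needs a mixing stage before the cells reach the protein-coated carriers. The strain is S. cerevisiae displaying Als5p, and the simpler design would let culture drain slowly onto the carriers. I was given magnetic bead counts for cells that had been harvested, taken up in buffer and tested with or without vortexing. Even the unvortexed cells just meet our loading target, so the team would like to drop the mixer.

The decision rests on how well cells bind straight from culture, and neither sample tells me that. Both were pelleted. Als5p responds to force, and a single spin with gentle resuspension can bring binding close to twice its starting level. The centrifuge may have done part of the mixer's job. A further rise on vortexing does not reassure me, because partly activated cells still respond.

Above all, I need cells that have never been spun. I will grow at least two cultures in synthetic medium with 50 mM MES at pH 5.5, which will double as assay buffer. I will read density on a throwaway aliquot and dilute gently with matching medium if needed.

Each culture will supply three treatments in triplicate. U stays untouched, with just enough swirling to suspend it. S is spun at 3,200 × g for three minutes and gently resuspended in the same medium. V is treated like S, then vortexed for one minute at 2,500 rpm.

I will slowly pipette 1 mL per tube, add one coated bead per ten cells, and shake at 170 rpm for exactly ten minutes. By about fifteen, the assay itself would be activating them. Then I will collect the beads magnetically, wash once gently, release cells in 1 M NaOH for twenty minutes, remove the beads and convert OD600 using our calibration. That count includes cells stuck to other cells. Empty-vector cells and an amyloid-impaired mutant should show no activation.

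U is the number to hold against our target. S/U tells me what harvesting added, and V/U gives total inducibility. If U falls short, I cannot recommend dropping the mixer.

The evidence on pelleting covers one strain and one setting, so I will not simply rescale the old counts or trust a softer spin. Should we need another buffer, I will rehearse the transfer in the culture's own medium and require agreement with U within a margin set beforehand.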